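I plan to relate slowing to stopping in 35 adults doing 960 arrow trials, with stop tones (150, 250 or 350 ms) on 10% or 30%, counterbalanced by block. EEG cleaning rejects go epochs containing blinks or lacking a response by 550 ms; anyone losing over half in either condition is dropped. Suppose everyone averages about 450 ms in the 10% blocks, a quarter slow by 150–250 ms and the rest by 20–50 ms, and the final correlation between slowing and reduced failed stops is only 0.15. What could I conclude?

Let's ask what the cleaning rule responds to. Blinks unrelated to strategy would mainly cost us precision. But the 550 ms cutoff responds directly to slowing, the thing we want to measure.

Our strong slowers average 600–700 ms in the 30% blocks, so most of their epochs fail and we drop nearly all nine or so. The others average 470–500 ms and mostly survive. We are left with about 26 people whose slowing spans only 30 ms, instead of 230 ms. Its standard deviation falls from roughly 70 ms to 10 ms.

Meanwhile, with about 50–150 stop trials per condition, each person's change in failure rate carries roughly eight percentage points of sampling noise. That can swamp the remaining signal. We could therefore see 0.15 with either a strong underlying relationship or none, and its confidence interval is roughly −0.25 to 0.5.

So we cannot conclude that slowing barely helps stopping, because we removed the people who would show it best. With fixed tone delays, slower responses should be easier to cancel. We should recompute the correlation in all 35 using behavioural trials without EEG rejection or the 550 ms cutoff, expecting a substantially stronger positive relationship, and widen the response window for the EEG analysis.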